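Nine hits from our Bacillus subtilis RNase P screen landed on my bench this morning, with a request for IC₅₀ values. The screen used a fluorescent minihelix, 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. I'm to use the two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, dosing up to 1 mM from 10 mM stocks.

Reaching 1 mM means 10% DMSO again, and this time I expect it to inhibit cleavage by itself. Screening conditions like ours can allow about 30%, but the mimic with less magnesium and salt may allow just 2%. Vehicle normalization would mask that. Before dosing anything, I'll compare initial rates in the mimic assay across 0–10% DMSO to find our own limit. Unless 10% matches the solvent-free rate, I'll dissolve fresh solids in PEG 200 and aim for 10% final, once I've verified solubility and titrated the PEG too.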